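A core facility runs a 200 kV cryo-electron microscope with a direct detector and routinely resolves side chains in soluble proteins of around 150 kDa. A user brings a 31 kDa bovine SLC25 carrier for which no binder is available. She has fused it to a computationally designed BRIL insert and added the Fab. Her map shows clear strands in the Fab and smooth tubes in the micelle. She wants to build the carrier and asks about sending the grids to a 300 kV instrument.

Question 1. Is the higher voltage likely to solve her problem?

It is unlikely to. The sharp Fab shows that imaging is adequate. The BRIL junction probably bends despite its design, so aligning the Fab blurs the carrier on either microscope.

Question 2. What should she make instead?

She should borrow the epitope of the nanobody that binds uncoupling protein 1 between helices 4 and 5. If her equivalent loop is similarly sized, unconserved and functionally dispensable, she replaces the whole segment, joining at matching backbone positions without linkers or register shifts. She also copies nearby residues that support the loop or contact the nanobody. She then installs TC-Nb4's Fab-contacting framework residues in that nanobody and adds the universal Fab NabFab with its elbow-stiffening nanobody.

Question 3. How will she know it worked?

Only one target supports this approach, so she must check expression, activity and four-component coelution, then look for side chains in the carrier itself. Her coarse BRIL map can test whether the overall conformation is preserved, although the grafted loop remains non-native.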